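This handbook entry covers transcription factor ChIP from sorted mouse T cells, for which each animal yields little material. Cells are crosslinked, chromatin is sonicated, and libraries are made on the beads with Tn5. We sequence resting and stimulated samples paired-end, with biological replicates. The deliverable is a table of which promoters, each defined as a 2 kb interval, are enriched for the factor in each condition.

Keep the on-bead tagmentation protocol for this work. It causes trouble when a site's position is inferred from strand-specific 5′ ends, because it puts both strands' ends on both sides of the protein and can favor longer fragments. Such projects need adapters ligated to the sonicated ends. Our table scores whole 2 kb intervals and never pairs strand peaks, so the simpler, low-input preparation is appropriate.

1. Crosslink and sonicate all samples alike, using similar cell numbers. Differences in shearing can otherwise resemble differences in enrichment.
2. Set aside input chromatin before adding antibody. It shows which regions yield many reads without immunoprecipitation.
3. Immunoprecipitate and wash, handling both conditions in each batch. This keeps processing day from being confused with stimulation.
4. Tagment on the beads with the same enzyme lot, amount, time and temperature throughout. Tn5 has sequence preferences, and uniform handling keeps their effect comparable between samples.
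5. Wash, elute, reverse the crosslinks and purify. Fill in the ends and index with as few PCR cycles as practical, because scarce material readily gives duplicates. Prepare the input with Tn5 too.
6. Sequence, align the pairs, and remove duplicates and poorly mapped fragments. Each remaining pair should count once.
7. Count fragments in each promoter interval regardless of strand. A read counts equally on either side of the protein, so strand mixing does not affect the tally.
8. Normalize for sequencing depth, assess enrichment over input, and require agreement between replicates. Check known target and nontarget promoters to confirm that the antibody worked.
9. Report the enriched intervals for each condition. The interval is the unit that was measured, so the table should make no claim about which motif within it is occupied.

There is no need to remake these libraries or spend scarce cells on a longer preparation.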